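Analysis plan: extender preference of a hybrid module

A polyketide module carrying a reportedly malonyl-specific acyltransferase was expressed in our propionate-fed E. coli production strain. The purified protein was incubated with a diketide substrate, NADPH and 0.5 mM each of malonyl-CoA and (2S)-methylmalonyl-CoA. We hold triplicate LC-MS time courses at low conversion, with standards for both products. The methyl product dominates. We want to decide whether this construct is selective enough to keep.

The products were made by purified protein given equal concentrations of the two extenders. Methyl product can mislead when it forms inside propionate-fed cells, where methylmalonyl-CoA is abundant and malonyl-CoA is scarce. Such cultures need the malonate importer MatC, the ligase MatB and a malonate feed before a domain is judged. Here the cells only supplied the enzyme, so we will read the product ratio as selectivity in the usual way.

1. We will convert peak areas to molar concentrations using each product's standard and subtract any signal present at time zero.
2. We will fit initial rates over the linear part of each time course.
3. We will divide the desmethyl rate by the methyl rate and report the mean and spread. Because the substrate ratio is one, this quotient directly estimates the module's selectivity.

A value clearly below one will mean that the module prefers methylmalonyl-CoA under these conditions, and we will redesign it. That conclusion applies to the whole module, since this assay does not isolate the acyltransferase from later steps.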